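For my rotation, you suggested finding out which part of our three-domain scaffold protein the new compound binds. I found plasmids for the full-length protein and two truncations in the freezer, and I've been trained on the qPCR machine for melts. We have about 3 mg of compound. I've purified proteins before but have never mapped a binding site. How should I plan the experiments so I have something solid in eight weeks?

Aim to show that the compound binds one isolated domain, using melts plus one independent method. That's realistic in eight weeks.

In week one, sequence the plasmids and check which domains they cover. Order any missing single-domain constructs immediately, choosing boundaries from an AlphaFold model. Make a 20 mM DMSO stock from about 2 mg of compound and freeze aliquots. At 400 Da, that gives 250 µL, which is plenty.

Use weeks two to four for purification, starting with full-length protein so you can confirm binding early. Try triplicate melts with 2 to 5 µM protein, 5x SYPRO Orange and 3 to 200 µM compound, keeping DMSO at 1%. Include DMSO-only wells, compound without protein and an unrelated protein. Look for a dose-dependent shift well above the replicate scatter. If there isn't one, switch methods, since some binders don't change Tm.

In weeks five and six, compare all constructs in the same buffer, after checking them by size exclusion. A shift in an isolated domain is a good lead, but a lost shift could just mean that the truncation unfolds differently. Nonspecific sticking can also give a domain-dependent shift of 1 to 2°C, so run the detergent CHAPS on every construct at the compound's concentration. Detergent shifts vary in size and direction between proteins, so check yours. If CHAPS matches the compound's pattern, the melts can't establish a site.

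Measure affinities by SPR or ITC in week seven, booking the instrument now, and leave week eight for repeats. Assign a domain only if binding saturates with plausible stoichiometry. If only full-length protein binds that way, the site may span domains, and HDX-MS would be our next step.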